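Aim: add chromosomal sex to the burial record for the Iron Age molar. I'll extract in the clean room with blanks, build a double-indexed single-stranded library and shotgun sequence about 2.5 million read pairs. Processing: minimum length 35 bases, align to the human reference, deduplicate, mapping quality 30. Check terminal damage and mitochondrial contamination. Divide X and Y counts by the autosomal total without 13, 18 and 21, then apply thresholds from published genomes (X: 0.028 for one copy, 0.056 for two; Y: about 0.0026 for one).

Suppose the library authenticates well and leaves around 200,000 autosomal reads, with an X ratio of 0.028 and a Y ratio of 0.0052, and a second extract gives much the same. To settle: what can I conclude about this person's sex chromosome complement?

Let's follow the DNA out of the tooth. Extraction and length filtering lose short fragments, but with little preference among chromosomes. Deduplication removes PCR copies. Mapping then discards much of the repetitive Y, a loss already built into the reference ratios, provided their processing was comparable. We would need a twofold Y-specific bias to mislead us, and ordinary pipeline differences are unlikely to supply that while leaving X exactly on target.

Could the surviving counts be too small? We have about 5,600 X reads and 1,040 Y reads, against 520 expected for one Y. Counting errors are roughly 1.3% and 3%, so chance cannot bridge that gap, and the second extract agrees.

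Could foreign DNA have joined along the way? Male contamination would pull Y towards 0.0026, and female contamination would lower Y and raise X. Neither can double Y.

We therefore have one X and two Y copies per diploid autosomal set, and can record a chromosomal male, consistent with 47,XYY. Read counts can't exclude minor mosaicism or a rearranged chromosome carrying duplicated Y material, but ordinary XYY is much the likeliest explanation.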